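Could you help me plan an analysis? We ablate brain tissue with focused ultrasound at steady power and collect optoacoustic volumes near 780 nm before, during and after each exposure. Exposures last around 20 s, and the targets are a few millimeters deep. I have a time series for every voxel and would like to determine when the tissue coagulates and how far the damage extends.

Search for a signal that rises and then turns downward while the ultrasound is still on. Coagulation increases scattering, probably depriving the core of light, so ranking voxels by gain can miss it. Average baseline-normalized traces in ellipsoidal shells around the focus, and fit A(1 − exp(−t/τ)) to heating frames alone. The central downturn marks probable onset. The outermost shell with a clear but interrupted rise and a poor fit (initially R² < 0.95) contains the approximate edge. Laboratories report mixed results, so verify this against your own histology.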